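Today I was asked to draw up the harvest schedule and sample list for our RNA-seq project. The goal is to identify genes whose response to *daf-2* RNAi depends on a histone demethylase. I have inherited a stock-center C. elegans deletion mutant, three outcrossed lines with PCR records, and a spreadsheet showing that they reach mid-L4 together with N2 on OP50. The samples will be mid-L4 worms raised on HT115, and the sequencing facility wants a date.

The natural first move is to copy the spreadsheet's time and harvest everything together. But those timings are all from OP50. RB2355 looks nearly normal there too, although its background copper-importer mutation about doubles development time on HT115, RNAi or no RNAi. If we have anything comparable, my gene list will reflect larval age. Harvesting later would fix the stage, but I could still attribute a second mutation's expression changes to the demethylase.

So I need an independent null before I promise a date, preferably a CRISPR deletion in our N2.

I will grow it beside N2, the original stock and the three lines, on both OP50 and pure empty-vector HT115. Everything starts as bleached eggs. A mere 1% OP50 could soften the defect enough for me to approve a bad line. I will clock mid-L4 at 20°C in three replicates of over 50 worms and block out at least five days.

A line qualifies if it is homozygous and keeps pace with the new null on HT115. Agreement among my three lines is not enough. With recombination fraction r, a hitchhiker survives n selected meioses with probability (1 − r)^n, or 74% at 5 cM after six.

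If none qualifies, I will use the new null. Should we need the old allele, I will try 10 µM copper chloride purely as a clue, then map and sequence the cause, confirm it with a transgene, and genotype both loci in recombinants. I know of only one affected stock, so I cannot assume either a hidden mutation or a role for copper. If both alleles lag and the demethylase gene rescues them, the delay is our true baseline.

After that I can set harvest times, checking stage on the RNAi plates too. Each genotype gets its own empty-vector samples, and I will confirm key expression changes with an independent allele.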